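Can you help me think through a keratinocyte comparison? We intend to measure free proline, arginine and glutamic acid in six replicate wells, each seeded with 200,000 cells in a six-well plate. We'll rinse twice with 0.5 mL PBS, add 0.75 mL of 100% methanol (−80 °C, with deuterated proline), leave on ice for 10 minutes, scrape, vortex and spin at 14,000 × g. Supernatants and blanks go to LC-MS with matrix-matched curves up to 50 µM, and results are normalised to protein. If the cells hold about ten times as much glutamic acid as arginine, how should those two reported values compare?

Cold methanol stops metabolism, disrupts membranes and precipitates protein, releasing free amino acids into the supernatant. In the mass spectrometer, equal amounts of arginine and glutamic acid can give very different peak areas, because they ionise differently and elute alongside different salts and metabolites. Reading each against its own matrix-matched curve accounts for this. Deuterated proline corrects for shared volume and injection errors, and both results from a well are divided by the same protein value, which cancels from their ratio.

The main thing to consider is whether these charged amino acids, which dissolve poorly in methanol, could reach a ceiling that distorts the comparison. As a rough estimate, 200,000 cells at 2 pL each contain 0.4 µL. If intracellular glutamic acid is around 10 mM, that gives 4 nmol, or about 5 µM in 0.75 mL, with arginine near 0.5 µM. Both are below 1 µg/mL, too dilute for solubility to be limiting, and the residual PBS adds a little water that helps extraction. Even if the cells multiply fivefold before harvest, glutamic acid would be around 25 µM, still within your curve, while arginine is at a level that LC-MS routinely measures. Recovery of the two need not be identical, but modest differences would leave a tenfold gap clearly recognisable.

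The reported glutamic acid value should therefore be about ten times the arginine value. For example, if glutamic acid comes out at 50 nmol per mg of protein, expect arginine near 5 nmol per mg. Calculate the ratio from the calibrated concentrations in each well, then report its mean and spread across the six wells.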